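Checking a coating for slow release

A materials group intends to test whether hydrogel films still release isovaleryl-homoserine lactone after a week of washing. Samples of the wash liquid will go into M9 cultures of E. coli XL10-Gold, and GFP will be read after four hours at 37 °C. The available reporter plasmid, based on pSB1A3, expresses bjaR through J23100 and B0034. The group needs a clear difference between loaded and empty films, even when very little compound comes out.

Fit bjaR with the weaker B0033 ribosome-binding site and the S107R substitution, retaining its ATG and the existing reporter. Generous BjaR expression works against this assay, because the protein activates GFP even in empty-film controls. Reducing its translation makes those controls about ten times dimmer and fully induced cultures about four times brighter. On its own, B0033 demands roughly four times more inducer for a half-maximal response. S107R more than repays that cost, bringing the required concentration under 1 nM. Test the washes with cells carrying both changes.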